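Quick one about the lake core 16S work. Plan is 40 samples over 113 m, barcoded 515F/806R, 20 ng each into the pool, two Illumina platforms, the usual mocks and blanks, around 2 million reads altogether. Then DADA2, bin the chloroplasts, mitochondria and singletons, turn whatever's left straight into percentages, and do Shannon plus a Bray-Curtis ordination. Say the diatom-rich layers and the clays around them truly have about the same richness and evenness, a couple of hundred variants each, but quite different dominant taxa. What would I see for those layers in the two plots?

Two million reads over 40 samples is roughly 50,000 each, perhaps 30,000 to 40,000 after controls and quality filtering. Pooling equal masses should keep raw counts broadly comparable, but the diatom layers could lose more when you drop the chloroplasts. Since you're going straight to percentages, I'd ask whether that could leave them shallow enough to look artificially less diverse or different.

Even losing 90% would leave around 3,000 to 4,000 reads for a couple of hundred variants. You'd miss some rare ones, which would matter for a richness count, but Shannon depends mostly on the common and moderately common variants. Its sampling bias is roughly the number of variants divided by twice the read count, so about 0.03 in that harsh case. Denoising and singleton removal would add a little, but that's still small against an index of perhaps 3 to 5. Bray-Curtis on percentages is also driven by abundant taxa, and a taxon at 10% would be measured to within about one percentage point. That is tiny beside a change in which taxa dominate, so unequal depth won't alter the picture.

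You'd see similar Shannon values in the diatom-rich layers and the clays, with ordinary scatter and no consistent step between them, because Shannon ignores which taxa are present. In the Bray-Curtis ordination, the diatom-rich samples would sit clearly apart from the surrounding clays, reflecting their different dominant taxa.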